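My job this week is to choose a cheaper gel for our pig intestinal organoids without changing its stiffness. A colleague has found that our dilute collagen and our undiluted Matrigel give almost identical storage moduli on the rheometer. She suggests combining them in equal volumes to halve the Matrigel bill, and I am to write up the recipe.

Equal volumes leave each network at half strength, and halving collagen lowers its modulus roughly four- to eightfold. Fibrils also lose connections, and diluted Matrigel is unlikely to compensate. I expect 50–75% Matrigel to be softer than either pure gel, whereas about 25% should keep its stiffness. That pattern is not widely tested, so I will measure all three blends and both stocks in triplicate at 1 Hz and 1% strain, after 30 minutes at 37 °C. If the organoids need 50%, I will double the collagen stock concentration and measure again.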